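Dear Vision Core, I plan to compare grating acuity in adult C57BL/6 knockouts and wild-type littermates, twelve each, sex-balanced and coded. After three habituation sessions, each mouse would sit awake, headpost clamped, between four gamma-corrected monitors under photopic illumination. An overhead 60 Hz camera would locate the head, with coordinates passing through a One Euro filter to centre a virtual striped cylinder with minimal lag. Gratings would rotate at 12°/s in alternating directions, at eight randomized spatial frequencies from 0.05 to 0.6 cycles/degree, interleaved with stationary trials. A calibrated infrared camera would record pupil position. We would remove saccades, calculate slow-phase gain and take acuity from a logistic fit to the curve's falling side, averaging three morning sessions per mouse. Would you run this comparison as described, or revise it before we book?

The pupil camera measures eye rotation, so with the head clamped this experiment tests the optokinetic reflex. Restraint would defeat an assay scored from head movements, but slow eye movements persist and are easier to measure. The overhead tracker has little to do, and its filter cannot introduce meaningful lag when the coordinates are constant. It should simply keep the cylinder centred.

A mouse that could not resolve the stripes would still show drift and saccades, which might be mistaken for weak tracking. However, drift should not reverse with the grating, saccades are removed, and stationary trials reveal the baseline. Gamma correction limits brightness artefacts that could provide an unintended cue. Changes in pupil size can shift its apparent centre, but steady photopic illumination limits them, and they should not follow stimulus direction.

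A knockout could also see normally yet move its eyes weakly. That would mislead if acuity were defined by a fixed gain, but a logistic fit separates the height of the curve from the position of its decline. A general reduction in gain would also be evident at the easily resolved frequencies. Habituation and consistent morning testing reduce the risk that arousal differences dominate.

The stimulus range appears suitable. Reflex acuity in this strain is roughly 0.4 to 0.5 cycles per degree, so the series should cover the peak and most or all of the decline, with room to detect impairment. At 12°/s, gain will probably be below its maximum but readily measurable. The finest grating passes at 7.2 cycles per second, well within ordinary monitor capabilities. Temporal sensitivity contributes to any threshold obtained at fixed speed, but both genotypes face the same conditions, and the result remains a valid comparison of reflex acuity at that speed.

None of these risks seems likely to create or conceal a meaningful genotype difference. With reasonably high confidence, the comparison should be booked and run as described.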